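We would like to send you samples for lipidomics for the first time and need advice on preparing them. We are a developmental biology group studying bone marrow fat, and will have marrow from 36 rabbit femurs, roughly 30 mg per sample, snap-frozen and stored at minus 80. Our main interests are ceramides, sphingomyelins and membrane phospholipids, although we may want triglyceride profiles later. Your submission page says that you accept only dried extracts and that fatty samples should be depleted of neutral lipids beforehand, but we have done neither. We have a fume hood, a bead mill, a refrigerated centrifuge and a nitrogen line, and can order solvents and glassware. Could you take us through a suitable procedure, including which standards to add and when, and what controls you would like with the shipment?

I would use an MTBE extraction followed by a cold hexane/methanol partition. Marrow is very fatty, so try two spare samples first, splitting each to compare 0% and 2% water in step 6. Send both layers, and let us check ceramide recovery and triglyceride carryover before you commit the rest.

1. Weigh the marrow frozen and bead-mill it cold in 450 µL methanol with 0.01% BHT.
2. Immediately add deuterated ceramide, sphingomyelin and phospholipid standards, one per class, so they track losses. Start with roughly 0.2 nmol ceramide, 1 nmol sphingomyelin and 1 to 5 nmol per phospholipid.
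3. Transfer to glass with PTFE-lined caps, add 1.5 mL MTBE and shake for 30 minutes.
4. Add 375 µL water, spin at 1,000 g for 10 minutes and collect the upper layer. Re-extract with 1 mL MTBE and pool.
5. Reserve 10% for triglycerides, whose standard can be added after dilution. Dry both portions under nitrogen.
6. Vortex the main portion with 2 mL hexane and 1 mL methanol containing 2% water (v/v). Spin at 4°C and collect the lower layer while cold. Measure the water accurately, since it keeps fat out of the methanol but also drives ceramides into the hexane.
7. Re-extract the hexane with 1 mL of the same methanol mixture, saturated with hexane, pool the lower layers and dry. Store under nitrogen at minus 80.

Randomize samples across batches. Ship on dry ice with three process blanks, four independently extracted aliquots of pooled homogenate, one pooled extract without cleanup, your standard mixture and the tissue weights.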